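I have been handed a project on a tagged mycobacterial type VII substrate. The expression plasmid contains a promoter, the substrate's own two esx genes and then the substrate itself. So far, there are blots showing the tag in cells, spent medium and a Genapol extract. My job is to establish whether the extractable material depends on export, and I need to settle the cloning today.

I will first delete the esx pair, preserving the promoter and the tagged substrate with its ribosome-binding site. That can clear both the medium and the extract. Mutating the secretion motif might clear only the medium, and I could then mistake an undiminished extract band for background.

I will compare parent and deletion across cells, medium, extract and extracted pellet. I need an empty extract and empty medium, with enough cellular substrate to make those absences meaningful. The precedent is only one protein, so I cannot skip that check.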